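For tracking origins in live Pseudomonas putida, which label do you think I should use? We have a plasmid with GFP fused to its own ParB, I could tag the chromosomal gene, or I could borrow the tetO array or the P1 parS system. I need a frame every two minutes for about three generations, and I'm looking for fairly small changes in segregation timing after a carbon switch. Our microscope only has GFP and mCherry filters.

I'd tag chromosomal parB with msfGFP. Native expression and several parS sites near the origin should give bright foci with little disturbance, which matters for small timing shifts. Check that growth and anucleate frequency match wild type on both carbon sources, and try the other terminus if they don't.

- Your plasmid is good for piloting imaging settings, but variable ParB levels can alter segregation.
- P1 parS near the origin is the best fallback if tagged ParB misbehaves. Keep expression low, since it can hold sisters together.
- The tetO array comes last because bound TetR can impede replication.

Start with dim 100 to 200 ms exposures and compare growth with an unilluminated field. Keep the medium iron-replete to suppress pyoverdine background.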